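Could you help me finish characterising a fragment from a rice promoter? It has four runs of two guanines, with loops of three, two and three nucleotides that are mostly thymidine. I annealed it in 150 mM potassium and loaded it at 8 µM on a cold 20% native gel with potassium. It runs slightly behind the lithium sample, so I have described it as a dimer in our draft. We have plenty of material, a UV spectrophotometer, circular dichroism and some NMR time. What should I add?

Please hold back the word "dimer". Your loop lengths suggest an anticlockwise chair, a single strand whose topology can put it exactly where your band is. That pattern rests on very few assignments with pure thymidine loops, and pairing in your loops could alter the fold, so test it directly.

Give the annealed DNA a fortnight in the cold. Then run an 8 µM melt up and down at 295 nm and 0.2°C per minute. A gap between the traces would favour association, although overlap would not exclude it.

Spend your NMR time on the imino region. Eight peaks with several beyond 12.0 ppm, all disappearing at once in D2O, would indicate a two-tetrad monomer. Signals mainly under 11.7 ppm, some lasting until morning, would indicate multimers.

You may see both at 400 µM even if your gel sample is essentially monomeric. Make one tenfold dilution of DNA and another of potassium, and watch for monomer peaks taking a larger share.

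A shallow circular dichroism trough at 265 nm would fit a chair, but name the fold only after two-dimensional NMR.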